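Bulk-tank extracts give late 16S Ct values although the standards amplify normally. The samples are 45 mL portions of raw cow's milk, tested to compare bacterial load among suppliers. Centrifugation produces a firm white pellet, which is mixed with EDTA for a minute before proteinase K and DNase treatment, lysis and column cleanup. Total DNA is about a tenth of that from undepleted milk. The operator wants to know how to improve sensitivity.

The firm white pellet is the clue, because it shows that casein clotted with the cells before any EDTA arrived. Residual casein probably interferes with proteinase K. Expect roughly three- to fourfold weaker signal from this order, even when the amount of chelator seems adequate. The tenfold drop in total DNA is normal for host depletion.

Correct the preparation with fresh aliquots.

1. Before centrifuging, combine 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE.
2. Centrifuge at 4 °C for 20 minutes at 13,000 × g, and verify that no clot has formed.
3. Discard the fat and supernatant, leaving 1 mL. Resuspend, spin for one minute at 16,000 × g, and retain the pellet in 100 µL.
4. Resume host depletion, and assess the extract by 16S qPCR against blanks.

This fix has had little independent testing, so confirm it against the old procedure on replicates from one tank. Its benefit is unestablished for processed milk or without depletion. Do not rank suppliers using a mixture of old and new preparations.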